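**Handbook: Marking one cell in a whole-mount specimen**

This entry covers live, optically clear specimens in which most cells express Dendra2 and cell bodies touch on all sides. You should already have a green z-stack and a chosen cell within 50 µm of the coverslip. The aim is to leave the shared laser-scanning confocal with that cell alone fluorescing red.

1. Leave 405 nm off, because it also converts overlying and underlying cells.
2. Fit the NA 1.30 objective. Lower apertures thicken the converted zone.
3. Deliver 2–4 µW of 473 nm and 1–2 mW of 635 nm together. This primed conversion stays within roughly 4–8 µm axially, with no added optics.
4. Scan a 4–5 µm circle within the soma at about 2 µs per pixel for up to a minute. Slower scans spread conversion.
5. Inspect side views, since evidence for selectivity in living tissue is limited.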